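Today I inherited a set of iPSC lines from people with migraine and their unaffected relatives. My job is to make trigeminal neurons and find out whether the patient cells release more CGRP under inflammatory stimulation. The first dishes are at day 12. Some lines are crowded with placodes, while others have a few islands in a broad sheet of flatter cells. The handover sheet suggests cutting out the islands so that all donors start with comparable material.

Cutting out the islands could make the donors look alike simply by erasing CGRP in all of them. That flat sheet seems to be what keeps the neurons peptidergic, so I need to carry it forward.

On about day 15, I will turn each whole dish into a single-cell suspension with Accutase. What I can standardize is the seeding: 200,000 total cells per cm², on Matrigel. Every line gets the same medium, containing N2, B27 minus vitamin A, BDNF (20 ng/mL), ascorbic acid (0.2 mM) and forskolin (2 µM).

Once they reach day 55, I will measure CGRP after 24 hours of inflammatory soup and divide by each line's own vehicle value, holding forskolin constant.

The evidence for this is slim and comes from healthy donors, so I cannot assume that patient lines will behave identically. Different proportions of flat cells could also masquerade as a disease effect. Before comparing families, I will count CGRP-positive neurons in each line, check release with 80 mM KCl for four hours and repeat with independent differentiations.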